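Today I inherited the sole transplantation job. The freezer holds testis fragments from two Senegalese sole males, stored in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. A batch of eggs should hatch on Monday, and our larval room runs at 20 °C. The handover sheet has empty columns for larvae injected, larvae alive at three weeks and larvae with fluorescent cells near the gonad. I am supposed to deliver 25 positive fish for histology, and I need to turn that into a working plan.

A positive entry on that sheet arises when a larva survives and the cells placed in its abdomen lodge in the gonadal region. The second event depends strongly on its stage at injection. My instinct is to go as young as possible, before immunity matures, but in sole the best prospects come when metamorphosis is just starting. I should get roughly one positive in four then, and less than half that from much younger or older fish. Very young larvae also suffer more background deaths, so hurrying gains me nothing.

1. I will predict the date first. The target is day 10 at 22 °C, but our room is cooler. I will ask for the hatchery's staging records. Failing those, days ≈ 220 / temperature in °C gives day 11, which is only an untested estimate.
2. From day 8 I will look at larvae daily and let their development decide. I want animals near 5.2 mm that are beginning to transform, including those with slight eye migration, and none that have fully settled.
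3. I will size the batch as positives wanted / (survival × 0.27). Assuming 70% survival for now, 25 / (0.70 × 0.27) rounds up to 133. I will inject 170 for safety.
4. Once the fish are ready, I will thaw and dissociate the fragments and stain the cells with PKH26.
5. Each larva gets one minute in 75 mg/L MS-222 in seawater, then about 13 nL intraperitoneally through a ground needle with a 40–60 µm opening.
6. I will keep replicate batches at about 20 °C, with uninjected siblings as my reference for mortality and autofluorescence.
7. At three weeks I will divide positives by the number examined and enter survival on its own.

The best day is only loosely known, so recording stage for each batch will help me check it. I must also avoid describing fluorescent fish as proven producers of donor gametes.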